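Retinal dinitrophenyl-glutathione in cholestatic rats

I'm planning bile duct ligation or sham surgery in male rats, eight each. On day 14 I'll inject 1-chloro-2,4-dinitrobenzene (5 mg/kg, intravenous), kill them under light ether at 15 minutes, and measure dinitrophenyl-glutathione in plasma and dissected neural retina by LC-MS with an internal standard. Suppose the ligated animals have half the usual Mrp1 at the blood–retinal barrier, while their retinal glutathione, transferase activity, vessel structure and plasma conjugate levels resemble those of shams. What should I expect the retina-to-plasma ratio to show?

Chlorodinitrobenzene diffuses into the retina and is conjugated there, producing a charged molecule that depends on transporters to leave. With similar formation and plasma levels, weaker export should increase retention.

The probe also consumes glutathione, but 5 mg/kg is only about 25 μmol/kg, small against body stores, and both groups have similar retinal supplies. Ether can affect circulation and membranes, but exposure is brief and shared. Neither is likely to create or erase a substantial group difference. Prompt, cold dissection and extraction will limit further conjugation or breakdown.

Ligation could make the barrier leaky, which normal vessel structure does not strictly exclude. However, the parent compound already crosses freely, and a leak would let locally formed conjugate out as well as plasma conjugate in. Mimicking reduced efflux would require considerable inward leakage of a polar molecule within 15 minutes, and nothing given points to that.

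The retina-to-plasma ratio should therefore be higher in ligated rats, consistent with reduced Mrp1 efflux. A doubling is the rough upper expectation, reached if Mrp1 provides nearly all clearance and the retina is near steady state. Other exit routes and the early sampling time make a smaller rise more likely.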